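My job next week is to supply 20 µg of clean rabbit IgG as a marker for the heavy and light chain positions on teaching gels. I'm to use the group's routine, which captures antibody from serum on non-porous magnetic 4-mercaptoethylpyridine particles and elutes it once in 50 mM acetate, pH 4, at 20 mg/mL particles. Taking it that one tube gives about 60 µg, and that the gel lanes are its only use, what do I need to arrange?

I should think about whether antibody left on the particles matters to me. With a slurry this thick, weak acetate can leave the great majority behind. If I were after high recovery, or estimating binding capacity from the eluate, I would try 0.5 M acetate alongside it, as experience differs from lab to lab.

But I need 20 µg, and one tube supplies three times that. Nobody will work out a yield from it. What I care about is a clean lane, and stronger acetate would bring along more albumin, putting an unwanted band above the heavy chain. The existing routine suits this job.

I'll mix clarified 10% serum with about 25 mg/mL particles in 50 mM Tris-HCl, pH 8, for ten minutes, then wash for 30 seconds in that buffer. I'll elute once with the usual 50 mM acetate, pull the particles aside and neutralise the liquid. Then I'll put 20 µg into reducing sample buffer, label the tube and hand it over.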